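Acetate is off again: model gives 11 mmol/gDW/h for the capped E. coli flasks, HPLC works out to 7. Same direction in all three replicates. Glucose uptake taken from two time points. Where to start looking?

Start with the glucose uptake rate. Predicted acetate scales roughly with it, and a two-point estimate can be biased the same way in every replicate. The quickest test is to compare moles of acetate made per mole of glucose consumed, over the same interval, with the model's ratio. This cancels out biomass and timing. If the ratios agree, suspect the rate calculation, and if they differ, look at items 2 to 5.

1. The rates may be miscalculated. Both samples must fall in exponential growth, before glucose runs out, and the drop must be well above assay error. Calculate uptake as growth rate times glucose consumed divided by biomass formed, and treat acetate identically, with the same OD to dry weight factor.
2. The oxygen bound may not match the flasks. Capped flasks start with air and become oxygen limited, so your samples may span two regimes while the model assumes one. Scan oxygen uptake upward from zero and see whether any value matches acetate, ethanol, formate and growth together. For a true anaerobic comparison, use nitrogen-flushed bottles with butyl stoppers.
3. The cells may be making other products. FBA favors acetate for its extra ATP, while real cultures also make succinate and lactate, the latter especially as pH falls. Check those peaks and the final pH, then constrain them to the measured rates.
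4. ATP maintenance may be too high. Aerobically fitted values can overcharge fast fermentative growth, diverting carbon from biomass to products, which could explain part of your gap. This doesn't hold everywhere, so check whether the model also overpredicts ethanol and formate and underpredicts growth. If so, refit both maintenance terms to anaerobic data, allowing the growth-associated one to fall to near zero.
5. Acetate may be underestimated. Cells can reconsume it once glucose is gone if oxygen remains. Filter samples promptly, keep vials capped, and check recovery by spiking spent medium.

For the next run, take five or six samples through exponential growth, using a separate flask for each so sampling doesn't admit air. Plot each concentration against biomass and multiply the slope by growth rate. Check the carbon balance, allowing for CO2, and run flux variability analysis on acetate at 95 to 99% of maximum growth. If 7 lies within that range, the model only weakly prefers 11.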